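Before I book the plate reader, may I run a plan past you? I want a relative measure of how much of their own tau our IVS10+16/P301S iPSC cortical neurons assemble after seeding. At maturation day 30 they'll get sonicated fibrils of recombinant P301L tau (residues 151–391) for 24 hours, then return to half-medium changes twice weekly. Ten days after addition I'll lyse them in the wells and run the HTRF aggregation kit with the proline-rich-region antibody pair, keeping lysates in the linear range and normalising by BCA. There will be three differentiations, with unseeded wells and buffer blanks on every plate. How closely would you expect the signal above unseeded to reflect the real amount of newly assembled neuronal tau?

Not closely, I'm afraid, because the kit will see your seeds too. The proline-rich region runs from about residue 151 to 243, so your fibrils carry many copies of the epitope and can bring donor and acceptor together just as neuronal aggregates do.

Would enough remain at day ten to matter? Three or so half changes leave roughly an eighth of anything suspended, and fibrils also stick to cells and coating and persist after uptake. Lysing in the wells collects all of that. New assembly may be modest by then, so leftover seed could supply much or even most of the signal. Unseeded wells can't correct for it, and neither can BCA normalisation.

I'd switch to repeat-domain seeds such as P301L K18 (244–372), which lack the epitope, or use an antibody pair that binds outside 151–391. Run the fibrils alone to confirm that they're silent. If you must keep both reagents, seed tau-knockout neurons in parallel to estimate the residual signal. I'd settle this before booking the reader.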